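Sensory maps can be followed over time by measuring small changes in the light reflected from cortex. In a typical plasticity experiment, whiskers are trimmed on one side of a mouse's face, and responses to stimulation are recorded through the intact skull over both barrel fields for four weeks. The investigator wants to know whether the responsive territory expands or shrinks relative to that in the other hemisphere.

Seal the skull with the ultraviolet-curing optical adhesive NOA61 under a coverslip, and eliminate all defects before curing it. Cyanoacrylate and methacrylate cements allow little time for correction because they set spontaneously. Their bubbles and drying artifacts can leave permanent holes in a map and distort its measured area.

Leave the bone chemically untreated. Urea and detergent give a clarity that commonly decays over the following weeks, which could be mistaken for a weakening response. EDTA brings no demonstrated improvement in the view of vessels.

1. Fix a plate around both hemispheres on clean, dry bone, with no glue in the field. Allow about ten minutes so the two adhesives cannot mix.
2. Deposit a little NOA61 centrally. Flooding the well makes it cling to the rim and lie unevenly.
3. Clear any bubbles and lower a coverslip about 10 mm wide and 0.15 mm thick.
4. Feed more adhesive into the edge gaps with a fine tool, keeping the upper face clean.
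5. Search the whole field under magnification and remove all remaining air. This is the last chance to do so.
6. Protect the eyes and illuminate until solid, typically for two to five minutes at 310–330 nm. Establish the time on a spare drop, since prolonged curing heats the tissue.
7. Cap the glass, cement around the plate, and replace the cap after each session.

Outcomes differ among laboratories, and some obtain months of service from conventional cements. Slight haze may appear after two weeks, older skulls may clear less well, and performance beyond a month is uncertain. Check each window on the day of surgery and weekly. Record the fraction obscured, then assess clarity separately by masking the rim and artifacts in a 530 nm image, applying Otsu thresholding, and calculating the percentage of vessel pixels. Omit obscured regions and their opposite counterparts from comparisons between sides.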